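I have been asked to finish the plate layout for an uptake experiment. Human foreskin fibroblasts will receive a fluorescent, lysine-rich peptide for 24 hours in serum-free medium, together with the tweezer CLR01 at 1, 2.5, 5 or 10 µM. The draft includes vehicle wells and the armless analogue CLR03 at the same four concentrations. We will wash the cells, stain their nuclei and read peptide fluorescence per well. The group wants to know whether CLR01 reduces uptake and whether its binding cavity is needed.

Before I approve this, I should ask whether the CLR03 wells will be a fair reference. They stop being one when the analogue harms the cells, because fewer healthy cells hold less peptide, and CLR01 then looks weak by comparison. For these fibroblasts, after a day without serum, that concern begins above roughly 16.7 µM, even though CLR01 itself seems to be tolerated up to 50 µM. A series reaching 30 or 50 µM could therefore need a separate ceiling for the control.

Our series ends at 10 µM. The cell type, medium and exposure are the ones to which that guidance applies, and every dose is comfortably below it. I can keep the fully matched layout, and I will run it this way.

1. I will seed all wells at one density and keep the final solvent concentration equal throughout.
2. I will dose CLR01 and CLR03 at 1, 2.5, 5 and 10 µM in replicate wells, with vehicle and peptide-free blanks on each plate.
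3. After 24 hours, I will wash, read fluorescence and count nuclei. The guidance on CLR03 comes from limited data, and these routine counts will show whether our cell numbers stay level.
4. I will subtract the blanks and express each reading as a fraction of vehicle.
5. At each concentration, I will compare CLR01 directly with CLR03, and I will repeat the experiment on independent days to estimate the uncertainty.

If uptake falls with CLR01 while cell numbers hold and CLR03 resembles vehicle, that will support a role for the cavity at those doses. Dropping any of the CLR03 wells would only cost us a useful comparison, so the doses go ahead as drafted.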